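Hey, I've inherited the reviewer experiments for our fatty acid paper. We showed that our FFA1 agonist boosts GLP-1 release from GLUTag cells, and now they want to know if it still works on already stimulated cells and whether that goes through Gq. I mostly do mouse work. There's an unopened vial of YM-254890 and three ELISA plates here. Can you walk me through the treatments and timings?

You can answer both questions with one eight-condition experiment: vehicle, agonist, stimulus, and stimulus plus agonist, each with and without YM-254890. I'd use 10 mM glucose as the stimulus, your paper's agonist concentration, and 100 nM YM. Run triplicates on three separate passages. Each run's 24 samples fit on one ELISA plate in duplicate, with room for standards and extras.

Dissolve the YM at 1 mM in DMSO and freeze small aliquots at −20°C. Two days ahead, seed Matrigel-coated 24-well plates at your lab's usual density, aiming for 70 to 80% confluence.

On the day, wash twice gently with your usual secretion buffer, then preincubate for 30 minutes at 37°C in low glucose (0.1 to 1 mM) with YM or vehicle. Replace with 250 µL of treatment solution, keeping YM present and unstimulated wells in low glucose, and incubate for two hours. Match DMSO throughout, and include a DPP-4 inhibitor if the kit measures active GLP-1. Keep BSA fatty acid free and at your original concentration, because albumin binds many FFA1 agonists.

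Collect onto ice, spin at about 500 g for five minutes at 4°C, and freeze the supernatants at −80°C. Lyse the cells for protein normalisation. Check the kits' expiry dates and use a few spare strips first to find the right dilution and confirm that YM spares the response to glucose alone.

You're looking for extra release with agonist over glucose alone, and loss of that percentage boost with YM. Compare against the matching YM control, since YM may shift the baseline, and treat each passage as one replicate.

If glucose stimulates weakly or YM suppresses it, use 300 nM PMA in 1 mM glucose, a response YM spares. PMA activates protein kinase C downstream of Gq, so if it masks your agonist's boost, try 50 mM KCl. If the reviewers meant cAMP stimulation, show the boost with 10 µM each forskolin and IBMX, dropping forskolin to 1 µM if secretion hits a ceiling. Test Gq with another stimulus, though, because YM itself suppresses forskolin/IBMX-stimulated secretion in GLUTag cells and can mimic Gq dependence.

Should YM do nothing, confirm that it blocks a known Gq response, such as bombesin-evoked calcium, titrating up to 1 µM if needed, before considering Gs, which some FFA1 agonists also recruit.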